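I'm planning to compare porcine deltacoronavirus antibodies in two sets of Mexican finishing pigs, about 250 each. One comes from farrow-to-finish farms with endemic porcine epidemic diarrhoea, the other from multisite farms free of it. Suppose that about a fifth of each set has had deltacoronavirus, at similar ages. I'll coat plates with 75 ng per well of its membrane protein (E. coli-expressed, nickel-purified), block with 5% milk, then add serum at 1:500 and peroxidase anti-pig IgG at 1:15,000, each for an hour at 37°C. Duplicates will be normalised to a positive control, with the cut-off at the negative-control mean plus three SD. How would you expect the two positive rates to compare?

Your signal starts as serum IgG, and by finishing age maternal antibody has largely gone. With infection at similar ages, and assuming similar sampling ages, both sets should have had comparable time to seroconvert and wane. Dilution to 1:500 and washing will lose weak responders, while bacterially expressed membrane protein will miss some conformational antibodies, but those losses should affect both sets alike.

The step that could separate them is binding to the coat, since the conjugate would report cross-reacting PEDV antibodies too. To add ten percentage points, about one in eight deltacoronavirus-negative pigs on the endemic farms would have to cross the cut-off. However, PEDV is an alphacoronavirus, and its membrane protein shares only limited sequence with the deltacoronavirus one. A short shared epitope is possible, but that much binding at 1:500 seems unlikely.

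Antibodies could also bind E. coli proteins carried through the nickel column. Both sets will have met E. coli, and contaminants should be a small part of a 75 ng coat. This is more likely to add a little shared background than a gap, provided your negative controls are comparable finishing pigs.

I would expect similar positive rates, around 20% or roughly 50 pigs per set, with the exact level depending on sensitivity and the cut-off. Gaps of up to about seven points could be sampling noise, or more with clustering by farm. Including some PEDV-positive, deltacoronavirus-negative sera would document specificity, but I wouldn't expect endemic PEDV to inflate that group appreciably.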